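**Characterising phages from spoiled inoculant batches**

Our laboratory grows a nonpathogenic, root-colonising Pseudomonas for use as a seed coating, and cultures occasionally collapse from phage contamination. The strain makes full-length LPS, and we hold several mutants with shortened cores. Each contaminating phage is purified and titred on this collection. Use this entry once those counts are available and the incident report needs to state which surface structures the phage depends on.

1. Withhold any claim of core independence, even if every mutant is sensitive. Truncations shed O-antigen and may expose a protein receptor that the production strain hides. Evidence comes from a single Salmonella phage, so this needs testing here.
2. Obtain a mutant lacking only a core side branch, and complement it. This is the decisive comparison because O-antigen stays on. Typhimurium workers use waaB, but our core needs its own gene choice. If none is suitable, report the question as unresolved.
3. Silver-stain its LPS, because a faint ladder could mean proteins are exposed.
4. Divide its titre by the parent's. Divide truncation titres by that on a complete-core strain without O-antigen, so that surfaces match. If that control is resistant, disregard the truncations.
5. Assay adsorption on sensitive strains too, since plaques can mask weak attachment. Begin with 0.01 phage per cell and 20 minutes, and report 1 − (supernatant titre / cell-free control titre).
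6. Record the branch sugar as required if complementation reverses resistance. Continued sensitivity leaves the other sugars undecided.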